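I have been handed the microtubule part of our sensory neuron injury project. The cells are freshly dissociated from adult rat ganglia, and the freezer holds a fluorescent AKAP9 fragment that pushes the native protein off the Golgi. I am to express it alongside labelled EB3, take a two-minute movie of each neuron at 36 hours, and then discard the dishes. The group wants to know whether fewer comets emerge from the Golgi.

My first thought is that this fragment has a drawback in live imaging. Neurons carrying it survive poorly over extended recordings, and a dying neuron is easily mistaken for one that cannot start an axon. If I were tracking regrowth out to 64 hours, I would use Cas9 against AKAP9 with a fluorescent marker.

These dishes are finished at 36 hours, though, and brief comet movies at that age are a proper use of the fragment. It also addresses the Golgi pool, which is what I was asked about. I will use it as planned.

I need a way to locate the Golgi and a control expressing the fluorescent tag alone. I will keep total DNA to 2 µg per nucleofection and replace the medium after two hours. I will film both groups at matching ages, then count comets leaving the Golgi per minute with the filenames hidden, averaging within each rat. The usable window is not sharply established, so I will note each cell's appearance while I focus.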